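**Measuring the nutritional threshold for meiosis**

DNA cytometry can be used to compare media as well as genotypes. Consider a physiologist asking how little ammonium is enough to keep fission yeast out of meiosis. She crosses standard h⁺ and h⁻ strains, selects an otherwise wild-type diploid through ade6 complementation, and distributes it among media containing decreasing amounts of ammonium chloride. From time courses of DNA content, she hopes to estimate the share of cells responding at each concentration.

The telling detail is that the diploid was selected through ade6, which places no constraint on mat1. Even wild-type cultures of this kind contain cells expressing only P or only M information. These cannot undertake meiosis in any of the media, yet would be counted as restrained by ammonium. Low nitrogen also encourages mating, adding events of high DNA content. Continued switching is the likely source, although the affected proportion is not well established.

The remedy is a diploid whose prototrophic parents carry the nonswitching alleles mat1-P H1Δ17 and mat1-M H1Δ17, each linked to its own antibiotic marker. The parents are mated for a day on malt extract and streaked onto yeast extract agar containing both drugs. A fresh colony is grown from OD600 0.025 to 0.3–0.5 in minimal sporulation liquid with nitrogen but no amino acids, washed three times without nitrogen, and resuspended at 0.5 in the test media.

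Uniformity is checked in the nitrogen-free sample, where map3 and mam1 reporters should appear together. Microscopy remains essential, because mitotically growing diploids also have 4C DNA.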